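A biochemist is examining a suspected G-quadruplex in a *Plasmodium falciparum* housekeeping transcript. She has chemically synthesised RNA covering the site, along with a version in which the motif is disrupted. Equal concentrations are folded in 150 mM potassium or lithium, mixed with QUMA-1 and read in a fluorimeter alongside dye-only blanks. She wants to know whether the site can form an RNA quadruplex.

In general, a reading can be written as F = B + R + D, the sum of background, dye on RNA and dye on DNA. The last term causes trouble in fixed parasites, where limited evidence suggests that nuclear DNA supplies much of the fluorescence and nuclease digestions are needed to separate the sources. These cuvettes hold chemically synthesised RNA, with neither genome nor transcription template. Thus D = 0, and ordinary blank subtraction gives R = F − B. No digestion is needed.

Next, R combines quadruplex-dependent fluorescence with any weaker binding to other RNA conformations. Potassium supports quadruplex folding much better than lithium does, so the contrast of interest is:

Δ = [F(potassium) − B(potassium)] − [F(lithium) − B(lithium)]

Calculate Δ for both RNAs from replicate readings at identical settings. The disrupted version estimates salt effects unrelated to the motif, leaving Δ(wild type) − Δ(disrupted) as the motif's contribution.

If this is clearly positive relative to replicate scatter, she can read it directly as evidence of an RNA quadruplex. The conclusion concerns capacity to fold, and does not establish how much of the transcript is folded in living parasites.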